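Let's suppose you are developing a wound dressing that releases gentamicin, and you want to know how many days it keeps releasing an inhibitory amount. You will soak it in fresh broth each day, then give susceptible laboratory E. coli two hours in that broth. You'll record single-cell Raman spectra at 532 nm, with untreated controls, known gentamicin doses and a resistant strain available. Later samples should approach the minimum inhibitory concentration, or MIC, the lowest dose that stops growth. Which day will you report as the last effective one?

A quick curve of average spectral change would understate the bacterial response on the very days you care about. In a susceptible laboratory E. coli strain, gentamicin moves some spectra one way and some the other, and around the MIC roughly half look untouched. The movers partly cancel, and the rest dilute the remainder. Read that small mean as exhaustion, and you could give the dressing too short a life.

So start with known doses near and above the MIC, and look at individual cells. Measure about 50 per dose and 50 untreated cells on the same day. Remove the glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the control mean from every spectrum. Put treated and control cells on the first two principal components, one dose and one day at a time.

If you see a single tail and a clear mean, try a threshold. If you see nothing, check your signal and plate the cells to confirm that the drug is active. If you see tails on both sides, try letting cells vote.

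Build your library from those control-subtracted spectra, taken at 532 nm for 15 seconds per cell. Call untreated cells "no effect" and cells at inhibitory doses "effect". Train a support vector machine on the full spectra, with a radial kernel so that its boundary can curve. For each new sample, measure five treated cells and five controls, classify the treated five, and go with the majority. Run doubling doses first. In the training strain the vote turns over around the MIC and is least dependable just below it, which is where a fading dressing will pass.

Now, an understated response doesn't prove that averaging makes worse calls. Try both methods on measurement days you kept out of training, including the resistant strain. Apply the more accurate one to the daily broths, run growth tests on the samples around its changeover, and report the last day that stops growth.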